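What does a strain's name leave out? For the protein production bacterium WB800, it leaves out remnants of a cloning vector in the chromosome. An incoming plasmid can recombine with them and yield resistant colonies with no free plasmid, so counting colonies overstates your success.

For standard laboratory yeast, it leaves out a damaged regulator, Hap1, that raises free heme. Take that level as normal, and undamaged strains appear depleted. Both times, the stock's history has slipped into the measurement.

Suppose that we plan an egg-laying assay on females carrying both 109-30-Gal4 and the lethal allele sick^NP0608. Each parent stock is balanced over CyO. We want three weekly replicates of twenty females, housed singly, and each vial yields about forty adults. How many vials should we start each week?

You may have calculated three. But that treats a familiar tool as wild type, and any lesion it hides will distort the yield. Like the vector remnants, the driver is foreign DNA in a chromosome, and as with Hap1, a gene is impaired. We could spend three weeks waiting for females that never emerge.

Which gene is a matter of mapping: 109-30-Gal4 lies in *sickie*, or *sick*, and fails to complement sick^NP0608. We are crossing two *sick* mutants, and the desired fraction is about zero instead of a third. No schedule fixes that. Assay driver-controlled *sick* RNAi instead, restricted with temperature-sensitive Gal80, alongside controls with the same driver. Pilot that cross, and set the weekly vial count from its yield.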